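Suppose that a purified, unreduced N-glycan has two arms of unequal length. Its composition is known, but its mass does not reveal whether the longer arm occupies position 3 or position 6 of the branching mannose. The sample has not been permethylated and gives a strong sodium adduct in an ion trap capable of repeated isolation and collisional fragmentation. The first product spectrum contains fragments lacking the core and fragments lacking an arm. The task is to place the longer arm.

Start from where the information comes from. Sodiated glycans undergo cross-ring cleavage mainly at the reducing sugar, losing 60, 90 and 120 Da in proportions that depend on its linkage. The branching mannose must therefore become the reducing end. It must also carry only one arm, because a residue that is still branched shows little of these losses.

1. Make that ion with two cleavages, one removing the core GlcNAc residues to give a C ion and one removing the shorter arm. Write down which came last.

2. Isolate and fragment the ion, measure the three losses, and calculate R = I(90)/I(60), where I is the intensity of each loss.

3. Choose the reference for your route, which is the step that matters most. With the core removed last, a 1→6 linkage gives about 5 : 3.5±1 : 1±0.5, so R is about 0.5–0.9. With the 3-arm removed last, it gives about 4 : 6±1 : 1±0.5, so R is about 1.25–1.75.

4. Assign a longer 6-arm if the pattern matches that reference. Assign a longer 3-arm only if the 90 Da loss is at least five times each of the others. Suspect a mixture between those limits.

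5. Return to the intact glycan and reverse the order. For a longer 6-arm, R should move between about 1.5 with the arm removed last and about 0.7 with the core removed last.

The arithmetic shows why a single reference fails. Scaling 5:3.5:1 to the 60 Da loss of a 4:6:1 spectrum gives 4:2.8:0.8. Subtraction leaves 3.2 units of 90 Da loss out of 11 in total, so a pure isomer appears to owe about 30% of its cross-ring signal to a 1→3 component. Simply picking the tallest peak assigns the wrong arm altogether.

The patterns themselves are empirical and too broad to exclude a minor isomer. They come from one linear trap using helium, and the route effect rests on one standard. Verify them with a known glycan, starting at 30–40% normalized collision energy, and do not assume that they transfer to protonated, negative or permethylated ions.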